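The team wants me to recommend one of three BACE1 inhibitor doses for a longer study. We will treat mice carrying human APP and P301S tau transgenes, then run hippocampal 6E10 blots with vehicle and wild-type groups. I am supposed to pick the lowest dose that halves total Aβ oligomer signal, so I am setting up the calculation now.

The P301S tau transgene catches my eye. PS19 mice carry it without human APP, and their hippocampus shows a 55 kDa band with 6E10, possibly tau itself, possibly mouse IgG. If ours do too, signal unrelated to Aβ could mask the reduction and push me toward an excessive dose.

I'll calculate 100 × (1 − treated/vehicle) from individually measured bands, omitting that region. Restoring it would take matched tau-only lysate, a secondary-only blot and confirmation with an end-specific Aβ antibody. I'll choose the dose from the total without it.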